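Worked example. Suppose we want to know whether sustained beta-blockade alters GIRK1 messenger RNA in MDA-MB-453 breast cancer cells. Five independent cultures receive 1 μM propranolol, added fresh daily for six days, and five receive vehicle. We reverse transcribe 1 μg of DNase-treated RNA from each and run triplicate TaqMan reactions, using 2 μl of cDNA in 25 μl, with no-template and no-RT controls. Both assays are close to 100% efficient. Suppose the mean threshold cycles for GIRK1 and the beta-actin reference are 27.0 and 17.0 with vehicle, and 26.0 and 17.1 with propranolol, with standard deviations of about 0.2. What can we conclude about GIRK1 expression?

Six days of propranolol roughly doubles GIRK1 messenger RNA in these cells, assuming the no-template and no-RT controls are clean.

First normalise to the reference. With vehicle, ΔCt is 27.0 − 17.0 = 10.0, and with propranolol it is 26.0 − 17.1 = 8.9. The difference, ΔΔCt, is −1.1 cycles. Because both assays double their product each cycle, relative expression is 2^1.1, or about 2.1 times the vehicle level.

Next compare that shift with the scatter. The triplicate wells are averaged, so the sample size is five cultures per group. Treating the standard deviations of 0.2 as independent variation between cultures gives about 0.28 for each ΔCt and a standard error of about 0.18 for the difference. The shift is around six standard errors, with a rough 95% confidence interval of 1.6-fold to 2.9-fold.

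Could propranolol have changed beta-actin instead? To create this result, actin messenger RNA would have to fall by about half, delaying its threshold by a full cycle. With equal RNA input, it moved only 0.1 cycle, which is within the scatter. GIRK1 itself appeared a cycle earlier, giving a twofold increase even without normalisation, so the reference is doing its job.

We therefore report an approximately 2.1-fold increase in steady-state GIRK1 messenger RNA after six days of 1 μM propranolol.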